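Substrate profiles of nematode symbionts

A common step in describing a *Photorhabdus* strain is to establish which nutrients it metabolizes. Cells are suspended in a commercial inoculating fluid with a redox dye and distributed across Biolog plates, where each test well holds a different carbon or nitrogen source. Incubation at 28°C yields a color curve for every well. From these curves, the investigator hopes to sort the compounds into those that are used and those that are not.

The genus matters here, because the standard fluid, IF-0a, is reported to suppress both growth and respiration in *Photorhabdus*. A pale well may therefore say little about its substrate, and extra nutrients leave the suspect fluid in place.

Replace it with ammonium-free M9, consisting of 12.5 mM Na₂HPO₄, 22 mM KH₂PO₄, 8.5 mM NaCl, 2 mM MgSO₄ and 0.1 mM CaCl₂ at pH 6.8, plus 1× Dye Mix A. Since the strains examined cannot use inorganic nitrogen, carbon plates require 0.05% Casamino Acids. Nitrogen plates receive 20 mM D-mannose instead, with glutamine or glutamate serving as the positive control.

Suspend 48-hour LB colonies in the appropriate mixture to 85% transmittance, dilute 1:100, and load 100 µL per well in triplicate. Read every 15 minutes for 48 hours. Curves consistently above the negative control indicate respiration, though not necessarily growth.

Support for the inhibition is narrow, and its magnitude is unreported. Verify it by comparing the two fluids at equal dye and cell levels, with both supplements present in each.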